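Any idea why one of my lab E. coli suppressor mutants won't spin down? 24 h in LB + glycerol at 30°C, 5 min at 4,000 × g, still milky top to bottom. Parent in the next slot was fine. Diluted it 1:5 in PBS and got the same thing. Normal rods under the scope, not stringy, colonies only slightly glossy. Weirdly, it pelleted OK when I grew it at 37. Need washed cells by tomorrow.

My best bet is a cell-bound layer of colanic acid, which adds drag and keeps cells suspended. K-12 makes much more at 30°C than at 37°C, and envelope suppressors often switch it on through Rcs. Dilution should have helped if the medium were simply viscous, and an attached coat needn't make cultures stringy or show up by ordinary microscopy. Slightly glossy colonies fit too, since obvious slime can mainly reflect shed polymer.

For tomorrow:

- Keep the milky supernatant, as your cells are in it. Try 1 mL at 16,000 × g for 10 minutes now. If it clears, spin the rest at 15,000 to 20,000 × g for 20 to 30 minutes in suitably rated tubes.
- Use a gentle brake and pipette off the supernatant, as the pellet may be loose. Each wash will need the same spin.
- If that fails, collect and wash small volumes on a 0.45 µm filter, using several because they clog. Free polymer may stay behind with the cells.
- Start mutant and parent at 37°C tonight as a backup, or at 30°C without glycerol, provided your experiment doesn't depend on the capsule phenotype.

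Give the parent the same handling and recheck OD after washing, since you may lose more of the mutant. Avoid heat stripping if you need live cells.

An India ink wet mount is the quickest check, with clear halos around the mutant supporting a capsule. A thin coat can be missed, so the firmer test later is whether deleting wcaJ restores pelleting.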